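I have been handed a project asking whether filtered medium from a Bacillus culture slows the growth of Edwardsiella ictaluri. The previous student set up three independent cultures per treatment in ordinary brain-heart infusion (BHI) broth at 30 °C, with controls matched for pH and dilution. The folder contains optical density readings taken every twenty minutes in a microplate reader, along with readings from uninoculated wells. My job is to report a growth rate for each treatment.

These numbers arise because cells suspended in broth scatter light, and within the reader's linear range the signal rises with biomass.

The pairing of this species with plain BHI makes me pause. On agar it can form patches instead of separate colonies, probably because solitary cells cannot cope with peroxide. If I were counting colonies, I would want 100 U/mL catalase in the plates. However, every measurement here was made in liquid, and none depends on a lone cell growing on agar. The organism grows well in BHI broth, so I have no reason to add enzyme or repeat the work.

I will subtract the matching blanks, plot the natural logarithm of optical density against time, and fit the straight exponential portion using the same rule for every well. The slope is the growth rate, and ln(2) divided by it is the doubling time. After averaging technical replicates, I will compare treatments across independent cultures and give confidence intervals. I will describe any difference as a change in growth, since turbidity does not measure survival.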